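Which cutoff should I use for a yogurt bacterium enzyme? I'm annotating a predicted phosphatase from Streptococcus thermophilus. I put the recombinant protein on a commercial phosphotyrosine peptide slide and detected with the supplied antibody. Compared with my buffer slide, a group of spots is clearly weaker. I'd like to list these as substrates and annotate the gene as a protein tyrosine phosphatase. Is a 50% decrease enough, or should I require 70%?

No cutoff can establish that. Protein stuck to a spot can keep the antibody off and give a large decrease with every phosphate still attached.

Repeat the slide with the same concentration of a catalytically inactive mutant. If spots weaken there too, the decrease may not require catalysis, although a cysteine mutant could be trapping real substrates. Check that 100 µM orthovanadate preserves staining, bearing in mind that it can block binding as well.

Next, probe for your protein on the slide. Also wash treated and buffer slides in 6 M and then 3 M urea, for 20 minutes apiece, and rinse with water before staining. Spots that reappear were masked.

Above all, show product by HPLC in a time course with soluble hits, including a random non-hit and a known substrate for comparison. Then measure kcat/KM. If it is far below that of established tyrosine phosphatases, try phosphorylated metabolites handled by structural relatives, since your enzyme's usual substrate may not be a protein. Keep the annotation as "putative" for now.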